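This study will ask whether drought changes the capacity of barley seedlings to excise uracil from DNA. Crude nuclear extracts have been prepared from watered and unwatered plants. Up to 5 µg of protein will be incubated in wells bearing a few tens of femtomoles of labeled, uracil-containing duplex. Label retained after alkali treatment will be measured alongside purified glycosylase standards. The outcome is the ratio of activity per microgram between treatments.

All samples and standards will contain nonspecific competitor DNA, initially herring sperm DNA at 1 µg/ml. Without it, apparent activity tends to be slight and to decrease above roughly 0.5 µg of extract, probably because other proteins occupy the substrate. A drought effect on those proteins could then be mistaken for altered repair, and purified standards would give no warning.

Because these amounts may not transfer to barley, we will first titrate competitor against 5 µg of extract from each treatment. We will adopt the lowest concentration that gives maximal cleavage in both and leaves the standards unaffected.

Standard signals will be fitted to y = A·exp(−Bx) + C, and sample activity calculated as x = −ln[(y − C)/A]/B, excluding readings near the plateau. Only dilutions giving activity proportional to protein will enter the treatment ratio, and lesion-free substrate must remain intact.

If activity per microgram declines with load, we will add excess purified enzyme to extract-treated and untreated wells before alkali. Poorer cleavage in the treated wells will prompt further adjustment of competitor.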